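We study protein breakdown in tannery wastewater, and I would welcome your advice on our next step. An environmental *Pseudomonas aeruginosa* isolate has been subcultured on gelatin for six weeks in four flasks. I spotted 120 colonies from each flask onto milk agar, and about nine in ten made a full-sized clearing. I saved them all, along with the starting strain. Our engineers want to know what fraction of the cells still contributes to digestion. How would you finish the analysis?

Treat nine in ten as provisional, and test the colonies that cleared the milk. Clearing mostly reflects LasB, which cuts proteins internally. Cells without RpoS still do that, yet fall short on the secreted aminopeptidase PaAP. On casein they exploit producers and can approach one cell in four.

You can flag them because they fail to grow with N-acetyl-L-glutamate (NAG) as their only nitrogen. Nobody knows why, and the support comes only from PAO1 on casein, so both your strain and your substrate need checking.

1. Pour ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% NAG. Confirm that your starting strain grows within 24 hours at 37°C and that an rpoS mutant of it does not.
2. Replicate all isolates at 37°C onto that agar for 24 hours, quarter-strength LB with 4% skim milk for 18 hours, and M9 with 0.1% adenosine as sole carbon for 48 hours. Carry wild-type, lasR and rpoS controls, and treat faint growth as failure.
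3. Record results in the order milk, adenosine, NAG. Provisionally, +/+/+ is a cooperator, +/either/− is rpoS-type, −/−/+ is lasR-type, −/−/− is doubly deficient, and +/−/+ is intermediate. Repeat other combinations.
4. Inoculate borderline isolates and several apparent cooperators into NAG broth at OD600 0.05. Compare them with controls at 18 hours to catch partial defects.
5. Culture representatives of all classes separately on gelatin for 24 hours, and compute m = ln(final CFU/initial CFU)/time.
6. Mix marked representatives 1:99 with a cooperator on gelatin for 24 hours. An isolate cheats if it does badly alone but its m exceeds its partner's in the mixture.
7. Sequence rpoS, lasR and psdR in a selection. Pair competitors with the same psdR status, because mutations there improve peptide uptake independently of cheating.

Give the engineers the validated cooperator fraction, the combined fraction of the three deficient classes, and the intermediates as a separate figure.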